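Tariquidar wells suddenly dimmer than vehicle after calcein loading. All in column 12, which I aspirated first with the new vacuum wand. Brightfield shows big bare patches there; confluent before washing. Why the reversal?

You most likely sucked the cells off with the new wand. Tariquidar should make P-gp-expressing cells brighter, but a well with big bare patches can easily read below vehicle. The monolayer was confluent before washing, and the first column aspirated often takes the worst of the suction.

To confirm, image the surviving patches at the same exposure as vehicle. If those cells are as bright or brighter, cell loss explains the reversal. Exclude column 12 either way, since the damaged wells won't give a trustworthy inhibition value.

For the next plate:

1. Turn the vacuum down, fit a fine pipette tip over the wand, and try it on spare wells first. A manual multichannel is the safe alternative.
2. Tilt the plate and aspirate at the wall, leaving about 20 to 30 µL per well in a 96-well plate. Add warm buffer containing calcium and magnesium slowly down the side.
3. Refill each column promptly, because the first wells emptied also sit dry longest.
4. Spread tariquidar and vehicle across the inner columns, and fill the perimeter with buffer. At present, treatment is confounded with position and aspiration order.
5. Check brightfield before and after washing, and add Hoechst after the calcein read to count the remaining cells.

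If only tariquidar wells still peel with gentle handling and a mixed layout, check the dilution and match DMSO across wells, ideally at 0.1 to 0.2%. Around 0.1 to 1 µM tariquidar is normally enough. If all wells peel, coat with collagen or poly-D-lysine and assay just as they reach confluence, since overgrown sheets lift easily.

You can also skip the washes after loading. Calcein-AM is essentially nonfluorescent until cleaved, so preincubate with inhibitor for 15 to 30 minutes, add dye to 0.25 to 0.5 µM in serum-free buffer, and compare slopes over 30 minutes at 37 °C, subtracting cell-free blanks.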